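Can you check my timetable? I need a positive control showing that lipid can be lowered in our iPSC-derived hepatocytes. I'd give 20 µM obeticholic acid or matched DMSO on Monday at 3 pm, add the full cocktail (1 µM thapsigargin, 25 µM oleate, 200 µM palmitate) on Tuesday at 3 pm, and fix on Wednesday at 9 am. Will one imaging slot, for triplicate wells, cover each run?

Solvent effects are already covered by your matched DMSO. What could enlarge the booking is that you're testing a drug against a maximal stimulus, where signal arising outside its target pathway can bury its effect. The chaperone TUDCA suffers this way, perhaps also from being overloaded: it rescues at 0–50 µM palmitate but not at 200 µM, so it needs a whole series with fatty-acid-only controls.

That trouble arises only for a drug that loses its hold on lipid at high load. Yours is obeticholic acid, an FXR agonist known to work in this very cocktail. At 20 µM, given a day ahead, it removes roughly three-quarters of the signal.

Your timetable provides that 24-hour lead, followed by 18 hours of loading. Keep the full cocktail and the triplicates, and book one slot after Wednesday's staining.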